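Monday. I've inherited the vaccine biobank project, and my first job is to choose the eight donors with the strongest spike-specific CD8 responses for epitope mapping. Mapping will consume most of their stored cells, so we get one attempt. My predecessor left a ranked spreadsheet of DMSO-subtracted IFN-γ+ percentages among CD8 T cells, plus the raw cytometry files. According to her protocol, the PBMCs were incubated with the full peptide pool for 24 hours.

I could take the top eight rows, but what earns a donor a place there? A whole day is long enough for IFN-γ from specific cells to set off MAIT, γδ and NK cells, potentially in greater numbers than the cells that started it. Most MAIT cells fall inside a CD8 gate. Someone with plenty of them and a modest true response could rank highly yet give me little to map.

Her subtraction doesn't protect me, since nothing starts that cascade in DMSO. Adding CD69 would just select the same activated bystanders.

So I need to see her panel first. If it allows, I'll take live CD3+ singlets, strip out TCRγδ+ and Vα7.2+CD161-high events, and only afterwards gate CD8 and IFN-γ. I'll treat DMSO wells the same way, subtract, and rank again. Backgating the original positives should explain any donor who drops.

If those markers are missing, I can't apply a blanket correction, because MAIT abundance differs between people. I'll spend one vial per candidate on an eight-hour rescreen before choosing, and use that duration for the mapping too.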